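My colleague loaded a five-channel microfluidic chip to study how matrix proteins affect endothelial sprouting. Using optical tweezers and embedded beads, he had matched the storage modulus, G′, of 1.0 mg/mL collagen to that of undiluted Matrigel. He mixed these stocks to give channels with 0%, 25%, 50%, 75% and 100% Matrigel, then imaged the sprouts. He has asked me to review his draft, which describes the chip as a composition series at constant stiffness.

Reported as it stands, the experiment could credit matrix proteins with effects caused by a softer, less connected gel. The 25% channel may retain its stiffness, but the 50% and 75% channels are probably softer than both ends. Mixing dilutes both networks, and collagen at half strength keeps only about a quarter to an eighth of its modulus. Matrigel may also interrupt fibril connections while being too dilute to make up the loss. I recommend five steps.

1. List the final collagen concentrations. The three mixed channels contain only 0.75, 0.50 and 0.25 mg/mL.

2. Calculate what dilution alone predicts from G′(f) = Gc(1−f)^a + Ge·f^b, with f as the Matrigel fraction and Gc and Ge as the pure moduli. Take a and b from log-log fits to each stock's dilution series. Provisional values of two put the middle channel at half stiffness. This guide is unvalidated and may overstate softening at 25%.

3. Above all, measure every blend. Prepare at least three gels of each from one Matrigel lot, set them for 30 minutes at 37 °C, and probe several beads per gel at 1 Hz and small amplitude. Beads must be larger than the pores. Readings above the prediction suggest reinforcement, while lower ones suggest interference.

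4. Examine fibril length and branching by confocal reflection, beside collagen diluted equally with buffer. Pure Matrigel will show no fibrils.

5. Describe sprouting in any softened channel as confounded by ligands, stiffness and connectivity. For the next chip, hold final collagen constant with a stronger stock and remeasure, because Matrigel might then add stiffness.

The expected pattern rests on little evidence, which does not separate dilution from interference. His own measurements must establish where the dip lies and how deep it is.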